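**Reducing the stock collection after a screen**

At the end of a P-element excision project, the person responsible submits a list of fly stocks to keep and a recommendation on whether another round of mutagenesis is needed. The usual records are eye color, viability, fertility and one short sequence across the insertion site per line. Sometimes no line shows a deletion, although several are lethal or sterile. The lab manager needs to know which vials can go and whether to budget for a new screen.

Complete these steps before discarding any line with a phenotype. A chromosome that reads as wild type at the insertion site may have a very small indel 1–2 kb away, so the allele you need could already be on the shelf.

1. **Hold the affected lines and the parental insertion stock.** Mark the lines "flanks unsequenced, cause undetermined," because a label saying "precise" discourages further checks.
2. **Prepare homozygous DNA.** For lethals, pick nonfluorescent embryos from a GFP-balanced stock so that balancer sequence does not confuse the reads.
3. **Amplify the whole gene in overlapping pieces.** Include the promoter and a minimum of 2 kb on each side of the insertion. Allow about 5 kb for a small gene, most of which the routine read never touches.
4. **Sequence every piece.** This is the step that finds the lesions, since products differing by a few bases look identical on agarose.
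5. **Sequence the parent, background strain and other alleles too.** The assembly cannot tell you which variants your stocks already had.
6. **Confirm each unique change with a new PCR.** This excludes amplification errors. Include non-coding changes, which can also disrupt function.
7. **Cross to a spanning deficiency, independent alleles and mutants of neighboring genes.** Keep lines that fail to complement the deficiency and alleles. If their sequence is unchanged, search farther out, as no maximum distance is known.
8. **Test transgenic rescue and measure expression of the target and its neighbors.** Rescue supports the gene assignment, though it does not prove a particular indel causal. Normal expression is no reason to discard a line.

Lines that match the parent throughout and complement the deficiency can go. Request a new screen only if no usable allele remains. Evidence for distant lesions is sparse and their frequency is unknown, so base the budget on these checks without assuming that they will yield an allele.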